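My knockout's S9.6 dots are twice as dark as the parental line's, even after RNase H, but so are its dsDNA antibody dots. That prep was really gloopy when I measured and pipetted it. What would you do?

I'd reload before reading anything into it, because you've most likely spotted twice as much knockout DNA. Gloopy DNA is hard to measure and pipette, and dividing S9.6 by dsDNA leaves you with no apparent difference. The signal surviving RNase H also needs sorting out.

1. Thin both preps identically. Dilute in restriction buffer and digest overnight at 37°C with an enzyme such as EcoRI or HindIII, then clean up. Passing them through a fine needle is a quicker alternative.
2. Measure by Qubit, sampling each tube twice. If the readings differ by more than about 10%, let the DNA dissolve longer and mix again.
3. Treat with RNase III and RNase T1 to remove RNA that S9.6 can bind. Then split each sample and incubate with or without RNase H, using about 5 units per µg for two hours at 37°C.
4. Spot 200, 100 and 50 ng on duplicate membranes for S9.6 and dsDNA, and quantify unsaturated exposures.

If the dots now match, it was loading. If RNase H still does little, test fresh enzyme on a known hybrid, and re-extract if the enzyme works. I'd only believe a knockout effect if the RNase H-sensitive signal per unit of DNA stays higher across three independent preps.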